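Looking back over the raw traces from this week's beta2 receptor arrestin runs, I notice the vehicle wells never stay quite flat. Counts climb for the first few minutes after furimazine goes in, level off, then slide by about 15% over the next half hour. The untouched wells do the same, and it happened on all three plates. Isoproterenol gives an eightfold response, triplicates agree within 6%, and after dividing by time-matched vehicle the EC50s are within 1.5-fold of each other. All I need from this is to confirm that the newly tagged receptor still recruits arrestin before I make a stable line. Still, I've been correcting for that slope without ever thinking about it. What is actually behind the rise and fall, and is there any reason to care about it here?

That's normal behavior for a furimazine assay, and there's no reason to worry about it here. Your tagged receptor recruits arrestin, so go ahead and make the stable line.

The rise is mostly equilibration. Furimazine takes a few minutes to mix through the well and reach the luciferase inside the cells. The plate is also settling to the reader's temperature, which affects light output. You see all this without agonist because there is always some background luciferase activity.

The fall is mostly loss of substrate. The enzyme consumes furimazine, which also oxidizes spontaneously in aqueous medium, generally faster with serum present. Some gradual enzyme inactivation may contribute. Your traces can't separate those contributions, but 15% over half an hour is modest, and seeing it in untouched wells rules out the vehicle and the addition step.

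Dividing by time-matched vehicle is the right correction, because these effects scale the signal roughly proportionally across wells. Very bright wells can use up substrate faster, so the correction isn't necessarily perfect, but that can't account for an eightfold, dose-dependent response. Your tight triplicates and consistent EC50s are more than enough for this decision.

The drift would deserve attention if you later wanted to measure small differences in how quickly the arrestin signal decays, or record for several hours. For long runs, a slow-release substrate such as Vivazine or Endurazine is the usual choice.

When you screen the stable clones, let the signal level off for about ten minutes after adding furimazine, take a few baseline reads, and then add isoproterenol. Give each clone its own vehicle wells, and choose on fold response and EC50 rather than raw brightness, since the brightest clones often have high background.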